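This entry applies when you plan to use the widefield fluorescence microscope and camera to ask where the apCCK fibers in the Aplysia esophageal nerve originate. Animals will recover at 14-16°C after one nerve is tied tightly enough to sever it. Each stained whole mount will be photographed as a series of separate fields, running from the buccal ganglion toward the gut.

1. Leave the opposite nerve untied, since it supplies the reference brightness for that animal.
2. **Keep the animal for three days before fixing.** Practical experience is that one day shows no change and two days give variable results.
3. Fix and stain both nerves attached to the ganglion, so that they receive the same treatment.
4. Turn off automatic exposure and contrast scaling. Choose unsaturated settings on the intact nerve and hold them for every field, because automatic adjustment can make a faded segment look normal.
5. Measure mean pixel intensity on both sides of the tie and in corresponding intact fields. Do not simply scan for a bright collar at the knot. The expected change is a dimmer ganglion side, with no detectable gain or loss on the gut side.
6. Read that pattern as pointing to peripheral cell bodies for most stained fibers, since the side that fades is the disconnected one.
7. Confirm the source by backfilling toward the gut and immunostaining. Any single preparation may lack double-labeled cells, so prepare several.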